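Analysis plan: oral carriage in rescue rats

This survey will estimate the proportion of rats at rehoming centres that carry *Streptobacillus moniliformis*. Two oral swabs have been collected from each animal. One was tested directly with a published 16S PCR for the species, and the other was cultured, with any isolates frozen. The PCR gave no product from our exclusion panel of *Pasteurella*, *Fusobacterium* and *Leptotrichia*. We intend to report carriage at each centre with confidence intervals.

The exclusion panel contains no other *Streptobacillus*. Rejecting other genera does not show that the assay rejects sister species, which are the organisms most likely to share its primer sites. Counting every band as *S. moniliformis* could therefore overstate carriage.

**Initial classification.** We will score positives as "*Streptobacillus* sp.", noting the presumptive species. Rat origin will not upgrade a result. Neither will a MALDI-TOF score of 2.0 or more from a library lacking close relatives, because the same sister species can pass both tests.

**Sequence screening.** For each isolate, we will compare an almost complete 16S gene with type strains, taking care to cover the informative first 300 bases. Genuine members should approach 100% identity. We will not use a 97% or 98% cutoff, which would admit sister lineages.

**Species assignment.** We will align and concatenate *groEL*, *recA* and *gyrB* and estimate a bootstrapped maximum-likelihood tree alongside type strains and several authenticated isolates. Only isolates nested in the species cluster will receive its name. Doubtful ones will undergo reciprocal average nucleotide identity calculations against type strains, with 95–96% as the boundary, and will remain "sp." if none matches. Biochemical profiles and G+C content will play no part.

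**Estimates.** For each centre, we will divide PCR-positive rats by rats tested, and separately divide rats with a confirmed isolate by rats tested, giving binomial 95% intervals. The first figure will be labelled as genus-level detection. The second is a minimum for the species, because culture misses some carriers.

**Local verification.** Evidence on misidentification is limited, and laboratories' findings are mixed. We will therefore challenge our PCR with DNA from the closest obtainable relatives. Before using MALDI-TOF in later rounds, we will add sequence-confirmed spectra and check that the nearest relative separates in both scores and a dendrogram.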